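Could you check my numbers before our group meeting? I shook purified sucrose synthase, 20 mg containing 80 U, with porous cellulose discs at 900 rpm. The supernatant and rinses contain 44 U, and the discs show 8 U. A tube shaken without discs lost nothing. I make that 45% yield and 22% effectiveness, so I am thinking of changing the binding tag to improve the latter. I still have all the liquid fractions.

Measure protein in those fractions before changing the tag. Shaking with discs can inactivate enzyme that never binds, which your disc-free tube cannot detect. Your true yield could be about half your estimate, and your effectiveness about double.

Blank the assay with buffer shaken with discs, rule out precipitate, and find the total unbound protein, P₁, in milligrams. If 44/P₁ falls below your initial 4 U/mg beyond replicate error, dissolved enzyme was inactivated. Either way, present yield as (20 − P₁)/20 and effectiveness as 8/[4 × (20 − P₁)], and label the 45% as apparent.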